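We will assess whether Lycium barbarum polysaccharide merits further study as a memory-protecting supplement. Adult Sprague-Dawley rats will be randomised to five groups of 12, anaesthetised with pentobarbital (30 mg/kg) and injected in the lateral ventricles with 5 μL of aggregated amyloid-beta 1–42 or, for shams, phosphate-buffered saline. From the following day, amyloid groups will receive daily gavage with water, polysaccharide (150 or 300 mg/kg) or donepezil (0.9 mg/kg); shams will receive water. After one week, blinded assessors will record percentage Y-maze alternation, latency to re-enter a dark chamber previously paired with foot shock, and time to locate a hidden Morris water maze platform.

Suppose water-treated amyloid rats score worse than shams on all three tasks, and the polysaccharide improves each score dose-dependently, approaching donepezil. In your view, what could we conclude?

All three readouts depend on movement as well as memory, so I first ask whether altered activity alone could produce this pattern. If amyloid made rats sluggish, they would take longer to reach the platform, but they would also be slower to enter the dark chamber, which would look like better memory. If it made them hyperactive, they might enter the chamber sooner, but I wouldn't expect slower escape from the water on that basis. Percentage alternation is also normalised to arm entries, so it is fairly insensitive to activity provided the rats explore enough.

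The same reasoning applies to treatment. A simple stimulant or sedative with no memory benefit should improve one latency while worsening the other or leaving it unchanged. Here, treated rats both wait longer to enter the shock chamber and find the platform sooner, while alternating more. A non-memory explanation would need several coordinated changes in movement, anxiety or motivation, each following dose. I think that is much less likely than improved cognition, and arm entries and swim speed from the same sessions would provide an easy check.

I also consider whether surgery or anaesthesia could explain the deficit. Shams undergo both, along with the injection and gavage, and pentobarbital will have cleared well before testing, so these should not create the group differences.

I would conclude that the polysaccharide dose-dependently reduces amyloid-induced learning and memory impairment in this short-term rat model, and that it merits further study. Donepezil's effect supports the assay's ability to detect a benefit, although approaching its scores does not establish equivalence. Because dosing runs up to testing, the result would not distinguish protection of neurons from symptomatic improvement, nor show benefit in chronic disease or people. Testing after a washout, together with hippocampal histology, would be a sensible next step.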